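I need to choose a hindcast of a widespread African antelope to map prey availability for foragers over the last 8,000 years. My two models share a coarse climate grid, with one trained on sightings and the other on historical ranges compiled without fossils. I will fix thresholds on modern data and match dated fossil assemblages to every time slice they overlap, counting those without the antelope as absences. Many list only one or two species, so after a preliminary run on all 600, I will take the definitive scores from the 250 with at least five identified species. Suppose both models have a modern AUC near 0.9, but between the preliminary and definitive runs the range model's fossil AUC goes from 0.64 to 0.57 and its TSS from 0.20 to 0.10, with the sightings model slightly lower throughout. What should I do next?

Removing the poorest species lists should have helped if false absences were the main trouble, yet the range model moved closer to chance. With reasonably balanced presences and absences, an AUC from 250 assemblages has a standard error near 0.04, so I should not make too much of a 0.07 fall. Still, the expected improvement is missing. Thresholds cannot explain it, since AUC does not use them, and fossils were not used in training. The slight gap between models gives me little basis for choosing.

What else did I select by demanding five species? I selected places as well as better lists. If short lists come disproportionately from country that the models call unsuitable, many of the 350 discarded assemblages were absences that both predicted easily. The remaining absences would lie more often in predicted suitable country, where they are hard to tell from presences. Specificity, TSS and AUC could then all fall although neither map had changed. The decline is therefore unsurprising, and I have no grounds for calling the filtered scores definitive.

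The totals cannot prove that shift, so I will next compare the share of poor and rich assemblages predicted suitable, separately for presences and absences. A higher share among rich absences would confirm the loss of easy true negatives. With models and thresholds fixed, I will then raise the minimum from one species to five, reporting counts, prevalence, sensitivity and specificity alongside AUC and TSS at each step.

I will compare the models within each cutoff, giving most weight to recovered presences while checking that these are not bought by predicting the antelope nearly everywhere. If the range model's lead holds, I will use it provisionally and describe its advantage as slight.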